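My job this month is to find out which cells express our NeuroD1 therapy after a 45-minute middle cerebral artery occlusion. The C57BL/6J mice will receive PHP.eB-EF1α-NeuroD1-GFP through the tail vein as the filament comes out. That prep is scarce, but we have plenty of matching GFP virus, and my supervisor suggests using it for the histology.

I need to spend some of the scarce prep. PHP.eB enters through endothelium, which both stroke and cargo can change. Plain GFP could suggest that roughly half the expressing cells are endothelial at one week, when NeuroD1-GFP would label mostly neurons and hardly any vessels. The evidence is slim, so I'll check directly. Stroked mice get the therapy exactly as planned, with stroked and healthy GFP mice for comparison. I'll co-stain GFP, NeuroD1 and cell markers at days 3, 7 and endpoint, and describe the therapy from its own group.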